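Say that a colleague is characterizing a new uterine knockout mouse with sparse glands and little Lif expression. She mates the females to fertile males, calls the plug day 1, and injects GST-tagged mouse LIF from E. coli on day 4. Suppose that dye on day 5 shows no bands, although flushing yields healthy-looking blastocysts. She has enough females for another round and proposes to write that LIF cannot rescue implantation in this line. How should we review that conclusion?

Her attempt would show only that day 4 LIF did not produce attachment on time. Day 4 is a reasonable starting point and works in other gland-defective mice. But a mutant uterus can approach receptivity a day late, as it does after uterine Sav1 deletion, where LIF fails on day 4 and restores attachment on day 5. Whether her line shares that delay is unknown, and her design could not reveal it.

She should use the next round to compare the days.

1. Assign plugged mutants to day 4 LIF, day 5 LIF or vehicle. The vehicle group is needed because mutants may implant unaided, and those sites could be mistaken for rescue.
2. Give each LIF group 50 µg of her preparation intraperitoneally at 09:00 on its assigned day.
3. Score all groups on day 6, after injecting 100 µL of 1% Chicago Blue in saline intravenously.
4. Flush any horn without sites, to distinguish failed attachment from an absence of embryos.

She should read the vehicle group first. If those females attach well, LIF is unnecessary for attachment. Otherwise, she should keep day 4 if it works, or choose day 5 if it beats both day 4 and vehicle. If neither day works and blastocysts are present, she should confirm that the LIF is active and consider induced diapause, with ovariectomy on day 4, daily progesterone from day 5, and estradiol plus LIF on day 9.

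Any rescue also needs a separate look at decidualization, since a normal number of bands can hide poor decidua. She should examine Bmp2, Wnt4 and whether vessels enter the primary decidual zone, matching time since attachment. For mutants attaching a day late, that means day 7 mutants against day 6 controls.

We should ask her to hold the sentence and run the three groups before deciding what LIF can do in this line.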